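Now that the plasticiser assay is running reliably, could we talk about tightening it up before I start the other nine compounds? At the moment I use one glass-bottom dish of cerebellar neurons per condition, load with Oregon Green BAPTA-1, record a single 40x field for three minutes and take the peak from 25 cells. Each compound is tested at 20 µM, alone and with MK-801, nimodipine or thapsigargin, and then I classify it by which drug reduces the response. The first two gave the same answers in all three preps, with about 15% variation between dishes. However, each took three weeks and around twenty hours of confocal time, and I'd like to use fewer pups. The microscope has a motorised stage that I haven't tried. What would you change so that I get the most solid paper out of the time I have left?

I'd check the readout, then move to multiwell plates and screen before doing any pharmacology.

1. Measure neurites and the whole field too, at peak and plateau, starting with your existing movies. Store release can dominate cell bodies, so they can ignore MK-801 despite NMDA receptor influx, probably in neurites.

2. Use glass-bottom 96-well plates so each prep covers many conditions. Confirm that one finished compound behaves as before.

3. Screen all nine alone in three preps, then run blockers only on the hits, at several compound concentrations, since classification can shift with dose.

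4. Try the stage with focus lock, cycling through a few wells every five seconds if your peaks are slow enough. At 20x you'll capture more cells.

5. Include vehicle, blocker-only and reference compound wells, randomise positions and finish with KCl. Keep stocks in glass, since plastics can absorb or leach plasticisers.

6. Run duplicate wells, treat the prep as your n, and report percentage inhibition, which captures mixed mechanisms.

Spend the time saved confirming each mechanism independently, for example with AP5 or calcium-free buffer. Before excluding NMDA receptors, check ⁴⁵Ca uptake with and without MK-801.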